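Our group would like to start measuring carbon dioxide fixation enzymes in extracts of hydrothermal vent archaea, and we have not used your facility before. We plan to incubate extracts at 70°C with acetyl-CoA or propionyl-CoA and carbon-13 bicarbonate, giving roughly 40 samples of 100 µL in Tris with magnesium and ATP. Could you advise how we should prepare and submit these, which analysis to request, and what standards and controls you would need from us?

Please request targeted LC-MS/MS of short-chain acyl-CoAs and organic acids, both with carbon-13 isotopologue analysis. In extracts at 70°C, the first CoA ester formed may hydrolyse before it accumulates or reacts further. We would therefore look first for its free acid, labelled malonate from acetyl-CoA or methylmalonate from propionyl-CoA. A rise over time is qualitative evidence of carboxylation even without an ester peak. Send six to eight pilot samples first so that we can confirm recovery and the quench.

1. Keep Tris near 20 to 50 mM to limit ion suppression, and set its pH at 70°C. Desalt the extracts, and avoid detergents, glycerol and phosphate. Reasonable starting concentrations are 0.5 mM acyl-CoA, 2 to 3 mM ATP, 5 mM magnesium and 10 to 20 mM labelled bicarbonate.

2. Use fresh buffer and tightly capped tubes with little headspace to limit label loss and dilution. Start with acyl-CoA, and sample at 0, 0.5, 2, 5 and 10 minutes.

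3. Quench each 100 µL with 400 µL of ice-cold 1:1 acetonitrile and methanol containing 0.1 M formic acid and internal standard. Avoid heating afterwards, since hot acid can decarboxylate malonates. Spin cold, split the supernatant into two tubes, freeze at -80°C and send on dry ice.

4. Supply standards for acetyl-, propionyl-, malonyl-, methylmalonyl- and succinyl-CoA, plus malonate, methylmalonate, succinate and 3-hydroxypropionate. Methylmalonate and succinate share a mass, as do their CoA esters, so they need chromatographic separation. Labelled internal standards should be at least three mass units heavier than the analyte.

5. Include time zero, no-extract, no-ATP, no-acyl-CoA and unlabelled bicarbonate controls, the last to establish natural isotope abundance. Add product standards to one reaction before heating and another after quenching, to distinguish breakdown from analytical loss. Aim for three independent extracts in the main set.

6. Enclose a sample list with full buffer composition, protein concentrations, times and any biosafety information.

Please also tell us the organisms and suspected pathway. Your design suits biotin-dependent carboxylases, with NADPH added to follow the subsequent reductions. Many anaerobic vent archaea instead use pyruvate synthase, which needs anoxic handling and a low-potential electron donor, and we would then look for labelled pyruvate and alanine.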